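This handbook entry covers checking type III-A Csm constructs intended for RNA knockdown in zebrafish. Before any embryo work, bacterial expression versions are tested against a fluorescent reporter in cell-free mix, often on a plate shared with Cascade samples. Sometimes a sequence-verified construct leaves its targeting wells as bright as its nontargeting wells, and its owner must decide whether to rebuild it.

Such readings can arise when Csm is expressed before the reporter arrives, a schedule that favors Cascade but can conceal Csm activity.

1. Repeat with every plasmid added at once, since timing alone may explain the failure.
2. Include several early transcript targets, since late sites can miss activity.
3. Subtract mix-only background and divide targeting by nontargeting endpoints. Ratios reproducibly below one indicate repression.
4. Allow preincubation only after comparing both schedules using a working guide and separate nontargeting controls, because evidence across systems is thin.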